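A biochemist naturally assumes that a fainter blot band means less protein. Yet the antibody WUE-4 responds poorly to the lipid carrier ApoE when it bears sialic acid sugars, which possibly cover its site. Removing the sugars strengthens the band without adding protein.

Microscopists can be misled too. One antibody outlines huntingtin clumps as hollow rings, while another stains them throughout, probably because the first site is less accessible in the core. Both signals reflect access as well as amount.

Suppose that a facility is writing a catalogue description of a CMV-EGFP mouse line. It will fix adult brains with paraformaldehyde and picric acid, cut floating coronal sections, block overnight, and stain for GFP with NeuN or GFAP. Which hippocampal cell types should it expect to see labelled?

Here, one antibody must find its site in chemically altered material. Where sites are obscured, weakly stained objects drop from view. Crosslinks probably act as the sugars may, and astrocytes become the dark core, a direction known from this tissue and not deducible from the analogy. The catalogue could wrongly call the line neuronal.

Expect strong neurons and weak astrocytes, even if both express GFP. Before describing either as negative, heat sections ahead of blocking in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C. Image them alongside unheated neighbours and identically treated transgene-negative tissue. If astrocytic labelling rises while those controls remain blank, base the description on the heated sections.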